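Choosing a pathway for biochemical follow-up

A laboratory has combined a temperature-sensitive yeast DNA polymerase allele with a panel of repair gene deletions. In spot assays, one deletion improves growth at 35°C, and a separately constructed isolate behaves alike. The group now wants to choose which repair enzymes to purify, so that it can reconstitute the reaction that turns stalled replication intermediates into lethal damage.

Such data come from strains that have grown for many generations under selection. A faulty replication protein can raise the mutation rate, and any variant that restores an unstable protein gains an advantage, potentially even at permissive temperature. Rebuilding repeats that selection, so matching isolates cannot justify the purification project.

Measure the polymerase before choosing enzymes. Grow the wild type, the single mutant and both scored isolates at permissive temperature, shift them until the single mutant's protein is depleted, and immunoblot with a loading control. If the doubles retain polymerase, their growth cannot show how cells cope with its shortage, and the proposed reaction may not exist. Backcross, add back the gene and sequence the allele before blaming a suppressor, because the deletion itself might raise abundance.

Begin purification if the protein stays low, a second deletion specific to the pathway also rescues, and rescue follows the deletion in fresh tetrads and is reversed by complementation. These genetic tests matter because a blot misses suppressors that restore activity or bypass the defect.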